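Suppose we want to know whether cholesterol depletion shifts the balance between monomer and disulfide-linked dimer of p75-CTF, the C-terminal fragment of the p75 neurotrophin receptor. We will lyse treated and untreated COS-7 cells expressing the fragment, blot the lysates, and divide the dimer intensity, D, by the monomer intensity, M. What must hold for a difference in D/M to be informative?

The usual approach omits reductant to save the Cys257 disulfide, but p75-CTF lysates can then give a heavy smear and little monomer. The procedure follows from tracking where the signal goes.

A lane holds D, M and smeared material, S. The ratio D/M ignores S, so a small M need not reflect scarce monomer in cells.

We therefore want to shrink S while keeping D. A reducing buffer with 5% β-mercaptoethanol sacrifices D, whereas 1% appears to clear S and retain dimer.

Those two requirements define the check. Split a dimer-containing lysate equally, adjust to 0% and 1% final, heat identically and run on one gel, in lanes separated to allow for reductant diffusion. S should fall while D, near 50 kDa, holds.

Any gain in M might come from dispersed aggregates or from broken dimers or links to other proteins, so neither lane can be taken as the cellular ratio.

Because D/M depends on preparation, preparation must be constant. For smearing samples, adopt 1% once checked, report it, and process treated and untreated lysates identically.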